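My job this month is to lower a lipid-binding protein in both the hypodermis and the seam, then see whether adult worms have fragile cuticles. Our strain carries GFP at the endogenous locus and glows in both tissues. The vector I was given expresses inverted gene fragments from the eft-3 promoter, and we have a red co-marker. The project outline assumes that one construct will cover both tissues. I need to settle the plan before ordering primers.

Is there any reason to expect one tissue to escape? There would be if I were making the hairpin only in the hypodermis and counting on spread. With an intron-spaced hairpin under dpy-7syn1, which avoids native dpy-7's weak activity in dividing seam cells, I would expect the seam to stay bright despite systemic RNAi. Evidence for that is modest and labs differ on spread, so it would need a reporter check.

My promoter is eft-3, though, which is broadly active in somatic cells, including both of mine. Each tissue will make its own hairpin. The outline's assumption is reasonable, and I will use the vector as supplied.

1. I will choose a few hundred base pairs of exon specific to our gene, avoiding internal sites for the cloning enzymes.
2. I will insert the fragment in sense and antisense orientations around the spacer and verify both junctions.
3. I will inject the tagged strain with this plasmid and the red marker, then keep several independent lines.
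4. I will set an unsaturated exposure for each tissue on non-carrier siblings and photograph carriers of the same age with those settings.
5. I will grade GFP in each animal as absent, reduced or unchanged. This is the routine confirmation of knockdown, since arrays can be mosaic and lines vary in strength.
6. I will compare cuticle fragility between carriers and non-carriers from lines that silence well, including a marker-only line to control for carrying an array.

I expect GFP to fall in both tissues. If the cuticles become fragile, I will report that broad somatic knockdown weakens them. This promoter cannot tell me which tissue is responsible, but the project does not ask that. I can order the primers today.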